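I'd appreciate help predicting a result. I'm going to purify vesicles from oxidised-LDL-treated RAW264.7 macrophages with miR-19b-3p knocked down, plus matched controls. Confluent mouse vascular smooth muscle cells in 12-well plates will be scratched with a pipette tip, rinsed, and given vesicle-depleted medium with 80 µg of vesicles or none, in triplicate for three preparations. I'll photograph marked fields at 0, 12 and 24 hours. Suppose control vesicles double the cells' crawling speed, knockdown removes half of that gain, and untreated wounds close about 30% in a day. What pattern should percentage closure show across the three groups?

A cell at the scratch edge suddenly loses its neighbours, gets rinsed, and then spreads into the gap while taking up vesicles. Any effect that depends on delivered miRNA will take some hours to develop, so the groups may separate less at 12 hours than their eventual speeds imply. A delay of roughly four hours would lower the control-vesicle result at 24 hours from 60% to about 55%, which leaves the order intact.

The cells can also divide, and vesicles may encourage that as well as crawling. However, they start confluent and partly contact-inhibited, and smooth muscle cells typically need about a day or more per cycle. Division could add some closure late on, but to erase the pattern it would have to favour the slower groups enough to offset about 15 percentage points. Nothing here suggests that. It does mean that closure is not a pure measure of crawling.

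Finally, cells slow down when they meet the opposite edge, which can make different speeds look alike. Your untreated cells cover only 30% of the gap in a day, so even at twice that speed about 40% remains open. They should still be moving into free space when you take the last photograph.

With similar starting widths, expect the most closure with control vesicles, intermediate closure with knockdown vesicles, and the least with none. Their relative speeds are 2, 1.5 and 1, giving roughly 60%, 45% and 30% closure at 24 hours. At 12 hours, expect roughly 30%, 22% and 15%, with the vesicle groups perhaps a little lower because of the uptake delay. Knockdown should remove about half of the extra closure while still leaving those wounds ahead of the untreated ones.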